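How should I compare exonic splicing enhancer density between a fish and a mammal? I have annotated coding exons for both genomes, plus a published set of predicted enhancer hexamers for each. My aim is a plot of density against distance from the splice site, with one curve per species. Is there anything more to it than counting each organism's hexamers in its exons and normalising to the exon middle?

Check each hexamer set against its species' own exon boundary trends before counting anything. Otherwise a difference between two predictions can pass for a difference between two animals. The zebrafish RESCUE-ESE set is mostly C-rich and A-poor and favours amino acids that are scarce near zebrafish boundaries, even though those boundaries look very mammalian. It will probably flatten or invert your curve, and normalising to the middle only rescales that wrong shape.

1. Separate shared from species-specific hexamers. Compare the base composition of each group with coding sequence and with verified enhancers, many of which are high in A and low in C.
2. Trim internal exons to complete codons and cut them in half, so nothing is counted twice. For each end, regress amino acid frequency on distance across codons 2 to 34. Treat the twofold and fourfold blocks of leucine, arginine and serine separately, making 23 groups. A negative slope means boundary preference.
3. Count each group's codons in every frame of the hexamers. Score it as (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies.
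4. Rank-correlate scores with slopes. A credible set gives a negative value.
5. Correlate the slopes between species. If they match, but one set has odd composition and a positive sign, suspect that set.

In that case, scan both genomes with the shared hexamers and again with the human set, after putting each through step 4. Use both because the overlap may be only a few dozen motifs. Compute matches per hexamer window, compare each flank with the core, and distrust differences that change with the set. Synonymous shuffling is only a conservative backup, as it discards signal carried by amino acid choice.

Report the suspect motifs separately, since some could be real enhancers. The substitutes are unproven in fish, and passing does not demonstrate function. Don't extend mammalian motifs to cases with different or nearly absent trends, such as nematode 5′ exon ends or intron-poor yeasts.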